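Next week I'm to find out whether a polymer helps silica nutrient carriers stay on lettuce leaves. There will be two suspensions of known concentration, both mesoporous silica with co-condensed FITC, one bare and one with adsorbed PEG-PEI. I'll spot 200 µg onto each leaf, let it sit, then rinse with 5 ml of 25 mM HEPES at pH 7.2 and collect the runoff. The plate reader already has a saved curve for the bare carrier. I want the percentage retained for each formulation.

Retention will come from subtracting runoff from dose, so anything I miss in the runoff gets credited to the leaf. That rules out using the saved curve for both. With PEG-PEI adsorbed, these carriers are roughly 5 to 20 times dimmer in my rinse buffer, however much a positive surface might suggest brightening. The polymer could look like an excellent adhesive while doing nothing. Above all, I need separate standards for each carrier.

1. I'll measure both at 1 mg/ml in 25 mM HEPES, pH 7.2, exciting at 488 nm and noting peak emission. A borrowed factor won't do, because equal polymer loadings can give severalfold differences in dimming.

2. I'll reserve part of each suspension that actually goes onto the leaves.

3. I'll dose and rinse the leaves, recording each collected volume. Rinsing untreated leaves in the same way will give me liquid for blanks and standards.

4. I'll serially dilute each reserved suspension in that liquid. Complete wash-off would give about 40 µg/ml, so the series will run downwards from 50 µg/ml.

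5. To 0.9 ml of each runoff, standard and blank, I'll add 0.1 ml of 10 M NaOH, giving 1 M. The tubes will rock overnight to dissolve the silica. Whether this brings the two carriers to equal brightness is unproven, so both curves stay.

6. I'll read everything in one run at 490 nm excitation and 520 nm emission, and fit a line for each carrier using the concentrations before NaOH addition.

7. Runoff concentration will be (signal − blank)/slope from the corresponding line. Multiplying by collected volume gives the micrograms removed, expressed as carrier equivalents because any leaked dye counts too.

8. For each leaf, I'll calculate percentage retained as 100 × (200 − micrograms removed)/200, and compare bare with coated carriers on those values.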